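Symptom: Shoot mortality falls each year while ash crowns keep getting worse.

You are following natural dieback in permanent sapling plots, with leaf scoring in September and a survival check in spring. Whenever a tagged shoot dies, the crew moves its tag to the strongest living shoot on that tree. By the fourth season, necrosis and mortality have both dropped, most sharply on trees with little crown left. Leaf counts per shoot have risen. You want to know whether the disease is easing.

Likely cause: The tags have migrated to vigorous collar sprouts. These can remain largely undamaged on very susceptible saplings, so each replacement makes the sample look healthier. If a quarter of the tags sit on sprouts that rarely die, measured mortality drops by about a quarter with no change in the disease.

Check: Record where each tagged shoot arises, and calculate the yearly share with more than 20 leaves. Within each plot and year, plot necrosis and death against leaf count and origin. This matters because the effect is known only from sparse observations, and your best cutoff may differ.

Fix: Recalculate the trend from ordinary shoots, and present very vigorous shoots separately. If they are rare, exclude them and say how many there were. Compare this with the trend for all shoots. A decline that appears only in the pooled data points to the change in sampling.

Prevention: Move tags from dead shoots to ordinary branch shoots. Replace dead saplings with symptomatic ones, so that the sample does not drift toward tolerant trees either.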